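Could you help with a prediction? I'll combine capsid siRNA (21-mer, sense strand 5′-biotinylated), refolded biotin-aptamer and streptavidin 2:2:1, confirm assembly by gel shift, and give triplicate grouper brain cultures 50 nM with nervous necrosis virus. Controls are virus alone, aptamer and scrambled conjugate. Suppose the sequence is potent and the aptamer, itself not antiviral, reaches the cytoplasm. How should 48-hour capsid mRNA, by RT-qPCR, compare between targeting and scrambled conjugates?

Follow the siRNA from the moment you mix it. It binds streptavidin quickly and essentially for good, so it keeps whichever neighbours it first gets. A 2:2:1 ratio gives a distribution of assemblies, which a gel shift won't fully resolve. If you premix the two oligos before adding streptavidin, though, random filling leaves only roughly one siRNA in eight without an aptamer partner. That barely dents a 50 nM dose.

In the medium it meets nucleases, but as a duplex it should generally last through the first hours of uptake. Once in the cytoplasm, it must load into Argonaute while tied to a bulky protein, and a 21-mer won't be cut free by Dicer. This would abolish silencing if the tether prevented nearly all loading. However, the biotin is on the passenger strand, at a position that generally tolerates conjugates. The guide's 5′ end remains free to anchor in Argonaute, and the streptavidin leaves with the discarded passenger. Loading may be slower, but a potent sequence needs relatively few active complexes per cell.

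The loaded guide then races the virus. Nodaviral RNA replicates in sheltered membrane compartments, and the viral B2 protein binds double-stranded RNA and dampens silencing. Yet B2 must first be made, whereas your siRNA arrives with the inoculum, and capsid messages must enter the open cytosol to be translated. Loaded Argonaute persists for days, so it should still be cutting them at harvest. These defences are more likely to limit the knockdown than erase it.

I expect capsid mRNA at 48 hours to be clearly lower with the targeting conjugate than with the scrambled one, which should resemble the virus-only and aptamer controls. A reduction of roughly two- to severalfold is plausible, with some signal remaining because your RT-qPCR also counts protected genomic RNA2.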